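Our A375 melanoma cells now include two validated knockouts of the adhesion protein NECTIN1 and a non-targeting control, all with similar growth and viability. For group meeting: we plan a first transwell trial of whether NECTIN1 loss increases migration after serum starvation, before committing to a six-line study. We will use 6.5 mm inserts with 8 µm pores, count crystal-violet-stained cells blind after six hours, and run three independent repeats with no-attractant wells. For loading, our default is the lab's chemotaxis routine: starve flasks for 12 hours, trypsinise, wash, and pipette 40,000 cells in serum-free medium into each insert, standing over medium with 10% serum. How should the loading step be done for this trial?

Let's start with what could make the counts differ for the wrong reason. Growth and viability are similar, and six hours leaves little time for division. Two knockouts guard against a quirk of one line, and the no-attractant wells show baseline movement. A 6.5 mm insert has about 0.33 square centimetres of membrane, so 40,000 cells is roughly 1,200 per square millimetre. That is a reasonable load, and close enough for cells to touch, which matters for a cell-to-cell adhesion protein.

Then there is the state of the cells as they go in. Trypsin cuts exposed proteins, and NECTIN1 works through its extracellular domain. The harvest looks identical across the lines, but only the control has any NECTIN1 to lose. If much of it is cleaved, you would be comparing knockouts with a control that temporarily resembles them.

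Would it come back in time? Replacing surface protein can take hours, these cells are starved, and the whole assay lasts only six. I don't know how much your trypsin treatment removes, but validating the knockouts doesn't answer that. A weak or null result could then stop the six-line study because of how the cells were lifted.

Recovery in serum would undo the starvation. Lifting with EDTA would spare the protein, but I need to ask whether intact NECTIN1 can restrain a cell that has no neighbour to hold. It binds partners on adjacent cells, and any harvest pulls those contacts apart. With serum already underneath, controls could reach the pores before rebuilding junctions and cross as freely as knockouts.

How much that matters can't be calculated from the protocol. There is experimental evidence, though limited, that freshly dispersed or sparse melanoma controls can migrate about as much as NECTIN1 knockouts, whereas starving them as a layer encourages junctions and reveals the difference. The starvation should therefore happen on the membrane.

So wash the harvested cells, seed 40,000 per insert, and leave them for 12 hours with serum-free medium above and below. Then start the six hours by moving the undisturbed inserts over 10% serum, or serum-free medium for the no-attractant wells. At transfer, stain a spare control insert for α-catenin to confirm that junctions have formed, since a negative result would mean little without them. Also fix one insert per line at that moment, so that cells which crossed while settling can be subtracted.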